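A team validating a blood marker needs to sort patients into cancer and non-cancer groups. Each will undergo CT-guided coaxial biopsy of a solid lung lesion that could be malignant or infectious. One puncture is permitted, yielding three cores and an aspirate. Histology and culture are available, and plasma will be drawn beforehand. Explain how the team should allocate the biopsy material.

Model answer. Two samples are available to establish absence of disease, and it is tempting to consult only the more sensitive. Yet a less sensitive sample still adds information whenever it succeeds in different patients.

Cores detect lung cancer more often than aspirates, but relying on them alone would place some cancers among the controls. Correct marker results would then be scored as false positives. For unknown reasons, aspirate cell blocks catch some of these cancers, roughly halving misses on limited, retrospective evidence.

The team should fix the cores in 10% formalin, then aspirate through the introducer with a 10 mL syringe before withdrawal. After reserving sterile, unfixed portions for microbiology, it should put the remainder in formalin for a cell block. Malignancy in either specimen counts as cancer, and double negatives need further investigation or about two years of follow-up before serving as controls.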